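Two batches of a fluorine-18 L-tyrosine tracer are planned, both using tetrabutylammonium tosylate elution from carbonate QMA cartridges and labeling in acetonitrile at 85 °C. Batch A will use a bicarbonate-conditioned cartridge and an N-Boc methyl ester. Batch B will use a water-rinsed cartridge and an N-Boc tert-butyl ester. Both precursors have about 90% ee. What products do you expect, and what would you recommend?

A full answer observes that both plans assume just one group will react. Other susceptible groups can defeat that assumption and multiply the forms present, as when a concentrated azide dye, thought inert on its own, attaches to a reactive cysteine. Here the resin releases base, which probably deprotonates the stereocenter. Both batches will gain D enantiomer, so total labeled product will overstate the L tracer obtained.

The sizes cannot be deduced, and rest on limited evidence. Batch A should be nearly racemic, because tosylate hardly protects the methyl ester, while B should keep roughly 80% ee. Bicarbonate also makes A's eluate more basic, though what that does to ee is unmeasured. B's advantage probably comes mainly from its bulkier ester. Recommend keeping the water rinse and moving to an enantiopure N-trityl tert-butyl ester, which can surpass 99% ee even with hydroxide, then testing precursor and product by chiral HPLC.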